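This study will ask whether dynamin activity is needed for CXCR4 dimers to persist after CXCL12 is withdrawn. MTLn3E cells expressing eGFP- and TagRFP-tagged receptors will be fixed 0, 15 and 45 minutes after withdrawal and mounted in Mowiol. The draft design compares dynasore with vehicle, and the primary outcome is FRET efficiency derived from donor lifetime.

Each fitted lifetime arises from eGFP emission mixed with any other light in its channel. Dynasore treatment adds green and red fluorescence to these mounted samples, leaving an apparent lifetime near one third of normal, which routine analysis would misreport as strong FRET.

Data from any drug will therefore be admitted only after cell-free, untransfected and donor-only wells, read in both channels before fixation and after full processing, show no extra light or lifetime shortening against vehicle. We will replace the dynasore arm with dynamin knockdown and report E = 1 − τDA/τD, comparing doubly labelled cells (τDA) with same-row donor-only cells (τD).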